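Dear student,

In a stained fibroblast, the copper pump ATP7A appears as a bright patch in the Golgi. Spread the same amount through the cell and it fades from view. A variant that merely fails to gather there can thus be declared degraded, although a Western blot would find plenty.

Something similar happens when a dead relative of the protease cathepsin B is repaired by mutation. It can digest proteins again while refusing the usual labelling probe, possibly because its binding site differs. In each case, being seen takes a second property, and lacking it is mistaken for lacking the first. That brings me to your plan.

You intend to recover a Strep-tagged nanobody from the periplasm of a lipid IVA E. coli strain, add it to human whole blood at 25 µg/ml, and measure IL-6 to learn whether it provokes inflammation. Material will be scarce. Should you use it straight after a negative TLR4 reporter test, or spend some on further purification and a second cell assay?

For a contaminant to show in your first option, it must both stimulate cells and do so through TLR4. That second property is your equivalent of gathering in the Golgi or accepting the probe. Blood monocytes have many other receptors, so an innocent nanobody could look inflammatory. Cobalt-purified protein from such strains can carry TLR4-silent stimulants, probably lipoproteins. I can only suspect the same of your preparation.

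Take the second option. A better detector suffices for the pump and the protease, but you also need the culprit reduced, and polymyxin B resin can do that even when TLR4 activity is absent. Try a small portion with 200 µl of resin per milligram for 8 hours at room temperature. Remeasure the protein, then titrate it beside untreated material on THP-1 NF-κB reporters carrying added TLR4, MD2 and CD14. Don't substitute a line merely because it detects synthetic lipopeptide well, as it may respond feebly here. A drop at matched concentrations would support my suspicion, and you should aim for buffer level at 25 µg/ml.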